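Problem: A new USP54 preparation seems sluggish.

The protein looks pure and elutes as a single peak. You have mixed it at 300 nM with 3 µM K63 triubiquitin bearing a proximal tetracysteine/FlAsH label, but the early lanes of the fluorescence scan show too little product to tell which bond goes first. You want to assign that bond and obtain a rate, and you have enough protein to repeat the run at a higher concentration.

Likely cause: FlAsH itself reduces USP54 activity. A larger dose of enzyme may strengthen the product bands while leaving you with a misleading measure of the protein. The mechanism is unproven, so do not count on desalting, and do not apply a correction factor.

Remedy: Reassemble the trimer on a proximal ubiquitin whose terminal glycine has been exchanged for a short tail with one cysteine. React it with 1.1 equivalents of TAMRA–maleimide in PBS and 1 mM TCEP for an hour at room temperature. Add DTT to 5 mM, then clear excess dye by dialysis and size exclusion.

Verification: Before changing the dose, digest the new chains and unlabeled chains in parallel and judge both by Coomassie. Let the unlabeled digest dictate how much enzyme you use. Should the TAMRA chains be slower, examine the tag alone and free dye separately.

Once the digests agree, repeat the time course. Early fluorescent monomer marks proximal cleavage, whereas early fluorescent dimer marks distal cleavage. Fitting the uncut fraction to exp(−k_obs·t) gives an apparent rate.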